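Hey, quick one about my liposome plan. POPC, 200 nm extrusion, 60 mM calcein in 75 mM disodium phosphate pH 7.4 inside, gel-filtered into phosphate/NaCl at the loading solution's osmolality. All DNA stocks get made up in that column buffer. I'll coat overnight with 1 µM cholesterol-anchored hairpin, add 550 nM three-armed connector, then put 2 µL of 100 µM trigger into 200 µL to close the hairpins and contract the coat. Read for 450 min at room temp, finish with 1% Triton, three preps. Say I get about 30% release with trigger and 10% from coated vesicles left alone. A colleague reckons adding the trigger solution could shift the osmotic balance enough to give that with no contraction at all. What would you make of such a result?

Let's start with what makes the signal rise. Calcein at 60 mM is strongly self-quenched, so it brightens when it escapes or when the vesicle interior is substantially diluted. Now we imagine that the coat never contracts and ask what the addition alone would do.

We are adding 1% by volume of the same osmotically matched buffer. The trigger ends up at about 1 µM, and even with dozens of counterions per strand it contributes under roughly 0.1 mOsm against a background of around 400. Even if we used pure water by mistake, the shift would be only about 4 mOsm. For a 100 nm radius, that gives at most about 0.5 mN/m of membrane tension, whereas POPC needs several mN/m or more to rupture. Our actual shift is dozens of times smaller again, so it can neither open the vesicles nor swell them enough to dequench the dye. Without some action of the DNA, we would expect about 10% release in both samples.

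What else could brighten the sample? Slow leakage and disturbance by the cholesterol anchors are already represented in the coated control. Unlabelled trigger does not fluoresce, and a 1% dilution cannot create a twenty-point gap after Triton normalization. The remaining distinction is that calcein reports permeability, so it cannot itself tell contraction from another rearrangement caused by trigger binding. Free DNA at 1 µM has little reason to disrupt zwitterionic POPC in phosphate and NaCl, which points us to its action on the coat.

So we would read this as real trigger-induced release, about 20 percentage points above background over 450 minutes, consistent with the designed contraction. Your colleague's osmotic explanation falls short by orders of magnitude. Adding 2 µL of scrambled strand in the same buffer would demonstrate that directly, and we would expect it to stay near 10%.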